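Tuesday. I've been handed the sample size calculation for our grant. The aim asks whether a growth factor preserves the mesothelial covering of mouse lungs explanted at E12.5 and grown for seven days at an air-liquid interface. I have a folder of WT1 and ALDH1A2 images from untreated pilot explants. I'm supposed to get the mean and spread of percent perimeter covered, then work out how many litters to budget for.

Before calculating anything, I need to know whether coverage is measurable. Both markers can stop outlining mesothelium in week-old control explants, even on top, so I could be budgeting to rescue a "loss" that only reflects altered expression.

The evidence is slim, so I'll stain independent controls alongside uncultured E14.5 lung. If only E14.5 gives a dependable outline, I'll mark the pilot not assessable and derive no coverage or sample size from it. I'll then propose a time course to look for a usable shorter culture, or validation of a lineage label.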